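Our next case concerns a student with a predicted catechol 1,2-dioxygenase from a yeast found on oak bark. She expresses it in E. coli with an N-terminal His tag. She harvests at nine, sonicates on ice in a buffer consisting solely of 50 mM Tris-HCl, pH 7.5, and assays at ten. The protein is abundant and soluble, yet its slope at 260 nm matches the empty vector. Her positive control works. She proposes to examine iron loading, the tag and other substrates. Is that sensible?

A lysate rate reflects both the protein and everything that happened to it after harvest. With a yeast catechol dioxygenase, lysis in cOmplete EDTA-free protease inhibitor can erase nearly all activity. Freezing can do so as well, and crude extract can fade by about half during a day in the cold. Those warnings rest on one enzyme, but when they apply, we check by making fresh extract without the cocktail.

Now look at her morning. The buffer held only Tris, and the cells went from harvest to cuvette in an hour. She has no inhibitor to omit and no storage loss to explain. Her proposal is right, and she should get on with it.

First, she examines iron loading. She can grow another culture with supplemental iron, or purify some protein and measure its iron content. If she adds iron to the enzyme directly, she should try several amounts alongside an untreated portion and matching blanks. More is not necessarily better, since millimolar ferrous sulfate can itself lower activity.

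Second, she moves the tag to the other end or removes it, confirms that the new protein is soluble, and repeats the measurement.

Third, she offers related substrates, such as hydroxyquinol, each at a suitable wavelength with its own blank. Cleavage of hydroxyquinol would not by itself overturn the annotation, because a true catechol dioxygenase can handle both compounds.

For every catechol measurement, she uses about 0.5 mM substrate in 50 mM Tris-HCl, pH 7.5, at 20-25°C, and keeps both controls. She subtracts the empty-vector change per minute at 260 nm, multiplies by assay volume, and divides by the product of 16.8, path length in centimeters and sample volume. That gives units per milliliter. Meanwhile, she can fairly report that this construct, as expressed, has no detectable activity on catechol.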